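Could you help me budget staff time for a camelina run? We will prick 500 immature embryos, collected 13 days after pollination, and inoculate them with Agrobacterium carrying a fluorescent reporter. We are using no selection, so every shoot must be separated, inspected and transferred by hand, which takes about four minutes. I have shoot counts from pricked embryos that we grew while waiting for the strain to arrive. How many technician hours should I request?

Request about 100 hours for now. That comes from 500 embryos at a provisional three shoots each and four minutes per shoot.

Your existing counts could leave you with under half the labor you need. Although infection is usually expected to cost shoots, pricked camelina embryos can produce two to three times as many after inoculation. Testing the strain on unwounded embryos would miss this.

To firm up the request, put at least three dishes of 20 through your complete procedure, inoculating straight after pricking. Run pricked, mock-inoculated dishes alongside. After co-cultivation, use 150 mg/L Timentin and no selective agent through four weeks of initiation, two of elongation and four of rooting. Average the shoots per starting embryo across the inoculated dishes, then calculate hours = 500 × yield × 4 / 60.

The provisional yield has little evidence behind it and may not suit your line or strain, so confirm the rota with a count during elongation. These hours cover all shoots, and the number carrying your reporter needs a separate estimate.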